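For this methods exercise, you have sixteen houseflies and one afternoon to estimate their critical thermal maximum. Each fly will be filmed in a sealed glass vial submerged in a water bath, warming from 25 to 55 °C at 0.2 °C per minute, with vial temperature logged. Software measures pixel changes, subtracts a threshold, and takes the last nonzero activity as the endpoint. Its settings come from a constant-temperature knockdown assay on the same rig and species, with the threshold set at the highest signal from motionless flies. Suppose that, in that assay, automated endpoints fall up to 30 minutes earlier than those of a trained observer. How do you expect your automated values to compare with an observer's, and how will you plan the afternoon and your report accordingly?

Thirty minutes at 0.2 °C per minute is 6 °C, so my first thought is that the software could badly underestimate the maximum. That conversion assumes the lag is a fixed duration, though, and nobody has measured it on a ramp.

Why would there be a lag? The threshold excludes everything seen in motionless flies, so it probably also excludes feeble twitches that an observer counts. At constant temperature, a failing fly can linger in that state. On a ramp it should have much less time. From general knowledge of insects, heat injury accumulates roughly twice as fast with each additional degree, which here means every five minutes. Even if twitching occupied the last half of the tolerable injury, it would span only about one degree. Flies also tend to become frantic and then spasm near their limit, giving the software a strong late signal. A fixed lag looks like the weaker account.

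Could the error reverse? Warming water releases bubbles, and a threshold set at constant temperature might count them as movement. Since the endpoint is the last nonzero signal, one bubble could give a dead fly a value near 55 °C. How much opportunity is there for that? If the flies stop near 45 °C, the camera will watch motionless bodies for another 50 minutes, in the hottest water of the run. Even rare blips could reach many vials in that time, and the software accepts an isolated blip as readily as sustained walking. The two errors are unequal, since lost twitches subtract perhaps a degree while late noise can add up to ten. I therefore expect the automated values to be too high on average, though I cannot say by how much on this rig. Tight agreement among flies would not reassure me, because one disturbance could register in every vial.

I will film all sixteen in a single 150-minute ramp with the settings unchanged, adding an empty vial to see whether false activity appears as the bath warms. Afterwards I will score each fly's last movement from the footage without looking at its automated endpoint, and then calculate the paired differences.

My report will use the visual scores as the estimate of the critical thermal maximum and show the automated values beside them, flagging any that fall after the fly has stopped. I will add nothing to compensate for the early endpoints at constant temperature, since that would probably enlarge the error.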